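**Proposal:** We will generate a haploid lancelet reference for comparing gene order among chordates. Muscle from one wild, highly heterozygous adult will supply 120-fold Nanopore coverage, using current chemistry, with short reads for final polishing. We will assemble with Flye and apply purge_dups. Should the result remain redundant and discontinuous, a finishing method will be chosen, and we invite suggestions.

**Review:** Base accuracy is the customary objection to Nanopore, and your short-read polishing covers it.

My concern is that a mixed input is being corrected only at the output. Disagreement between near-copies halts a reconstruction, and the halts persist after the extra copies are deleted.

Divergent lancelet alleles are likely to do this, ending contigs between true neighbours and making you underestimate conserved gene order.

I suggest letting the flagged haplotigs identify reads for removal. Place each read segment uniquely on the unpurged assembly, exclude reads assigned to haplotigs, and assemble again from the beginning. About 60-fold should remain in filtered regions, so revise the purging cutoffs each time. Iterate until no haplotigs are detected. Support so far comes from one tunicate species complex, so check for improvement over your once-purged draft. Commit to comparing every round and polishing the one with the best balance of N50 and duplicated BUSCOs, with completeness preserved, even if later rounds exist.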